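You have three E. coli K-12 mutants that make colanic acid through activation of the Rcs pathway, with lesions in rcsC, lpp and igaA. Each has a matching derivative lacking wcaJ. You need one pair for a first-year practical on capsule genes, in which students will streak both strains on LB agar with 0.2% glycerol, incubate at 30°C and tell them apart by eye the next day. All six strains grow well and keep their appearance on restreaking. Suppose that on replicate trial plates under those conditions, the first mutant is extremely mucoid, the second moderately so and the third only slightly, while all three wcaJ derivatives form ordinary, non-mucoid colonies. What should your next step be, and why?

Start with what the students must do. They have to look at two streaks after one night and see that losing a capsule gene changes the colony. Your trial used their medium and temperature, and since all three wcaJ derivatives look ordinary, the widest contrast belongs to the rcsC pair.

Now consider whether the plate could be misleading us. Glycerol feeds polysaccharide production, but it also holds water and might make colonies glisten. At 0.2% that effect should be slight, and the wcaJ strains stay non-mucoid on the same agar. The salt in LB and the cooler incubation can both influence capsule production, but they will be the same in class. Growth is slower at 30°C, yet all six strains grow well.

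The mutations have other effects too. Rcs activation represses motility and changes many genes, but both members of a pair carry the activating lesion, so it cannot by itself explain their difference. Blocking polysaccharide assembly partway can trap the lipid carrier that the cell wall also needs, making cells sick. WcaJ, however, loads the first sugar onto that carrier, so its loss should leave no such intermediates.

Making abundant capsule is costly, which could favour non-mucoid suppressors. That would worry me if the streaks threw off dry colonies, but these strains keep their appearance on restreaking. Nor does the milder lpp or igaA phenotype offer any advantage, since nobody needs to measure a further increase in capsule.

That leaves the slime itself, which can spread and merge with neighbouring growth. Students need no colony counts, so this matters only if it runs into the other strain.

Choose the rcsC mutant and its wcaJ derivative, and prepare the practical under the conditions you have already tried. Have students leave a generous gap between the two streaks. I am very confident in this choice, because your replicate plates have already shown the difference that the class is meant to see.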